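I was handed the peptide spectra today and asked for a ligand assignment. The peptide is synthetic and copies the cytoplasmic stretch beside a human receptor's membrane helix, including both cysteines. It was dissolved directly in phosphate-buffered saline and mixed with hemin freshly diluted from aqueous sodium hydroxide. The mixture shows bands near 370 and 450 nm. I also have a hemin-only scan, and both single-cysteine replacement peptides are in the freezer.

Normally I would assign ligands from one buffer condition, which can undercount cysteines if a detergent has pulled one off the iron. That would call for comparing detergents. This peptide went straight into saline, though, and the hemin stock brought no detergent either, so the ordinary reading applies.

I will provisionally assign two thiolates, check against the hemin-only trace, and scan both replacement peptides in the same buffer for changed band shapes. Then I will request electron paramagnetic resonance confirmation, leaving open whether one peptide supplies both ligands.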